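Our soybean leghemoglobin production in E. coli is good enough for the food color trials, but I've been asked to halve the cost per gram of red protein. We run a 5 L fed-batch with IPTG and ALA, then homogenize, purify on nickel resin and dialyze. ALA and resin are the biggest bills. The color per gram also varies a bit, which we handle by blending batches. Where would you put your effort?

I'd put most effort into dropping the nickel step, but first spend a day measuring heme occupancy. Variable color per gram suggests you are paying to make some colorless apoprotein, and blending hides it. Run pyridine hemochrome, total protein and a gel on retained batches. Going from 60% to 90% occupancy, for example, would cut cost per red gram by a third. If occupancy is already high, compare spectra, because brown ferric protein also changes the color.

For purification, food color rarely needs affinity-grade material. Try clarification, microfiltration, then concentration and diafiltration on a 5 kDa membrane with five to seven volumes of buffer. That replaces both resin and dialysis and avoids nickel carryover. If it is too crude, add ammonium sulfate fractionation or reusable anion exchange. Agree on host protein, DNA, endotoxin and flavor limits first, especially if anyone will taste it. If nickel must stay, load to near red breakthrough and regenerate the resin.

Upstream, test ALA at 0, 0.1, 0.25, 0.5 and 1 mM with 50 to 100 µM iron. Pair that with gentler induction, around 0.1 mM IPTG at 22 to 25 °C, so heme synthesis keeps pace with globin. Score flasks by bound heme per dollar, then confirm the best in the fermenter. Get a bulk ALA quote too, since research-grade packs carry a large markup. If occupancy stays low and animal-derived hemin is acceptable in your product, try incubating a little clarified lysate with it overnight, since soluble apoprotein may still take up heme. Purify alongside an untreated aliquot to see whether it pays, removing free hemin before comparing color.

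If ALA still dominates, coexpress a feedback-resistant HemA with HemL, or a Rhodobacter ALA synthase with glycine feeding. That takes weeks but can eliminate the purchase. Check pellets under UV as you go: red fluorescence suggests accumulating porphyrin, which calls for less ALA, more iron or extra ferrochelatase.

Halving the cost is plausible from cheaper purification and better heme loading together, so I would try those before rebuilding the strain.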